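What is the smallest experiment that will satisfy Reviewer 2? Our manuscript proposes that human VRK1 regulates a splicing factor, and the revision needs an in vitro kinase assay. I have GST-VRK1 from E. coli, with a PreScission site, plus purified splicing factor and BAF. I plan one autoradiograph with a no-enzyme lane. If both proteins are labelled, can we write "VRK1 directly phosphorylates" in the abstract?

Best answer: That sentence needs lanes containing VRK1 without GST. The fusion can radiolabel a protein that the cleaved kinase does not detectably label. This happens with free histone H3, even though BAF is labelled equally well by both forms. Your proposed figure could thus look perfect without supporting the claim, and replicates would share its weakness. The H3 case doesn't tell you which way your splicing factor will go.

Digest some fusion with PreScission protease for 22 hours at 4 °C, then capture the released GST and GST-tagged protease on glutathione resin. Build the panel around four reactions: fusion with BAF, cleaved VRK1 with BAF, fusion with splicing factor, and cleaved VRK1 with splicing factor. Run them together, match the enzymes by molarity, and keep the signals unsaturated.

If cleavage spares the BAF band but removes the other, tell the reviewer that the labelling depends on the GST preparation and drop the claim. If cleaved VRK1 labels the splicing factor, show all four lanes and put the sentence in your abstract.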